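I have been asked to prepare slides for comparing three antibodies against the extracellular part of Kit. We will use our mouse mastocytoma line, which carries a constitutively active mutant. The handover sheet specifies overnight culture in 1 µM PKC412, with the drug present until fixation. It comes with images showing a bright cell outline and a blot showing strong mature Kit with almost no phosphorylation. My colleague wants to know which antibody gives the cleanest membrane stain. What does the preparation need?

My first thought is that mutant Kit can be awkward to keep at the surface. While its kinase is running, it keeps entering the cell. Closing clathrin pits alone appears to send it through rafts instead, and it is degraded within roughly three hours. If I needed active receptor, I would give 50 µM Pitstop 2 together with 1 µg/mL filipin. I would also verify the mature band myself, since that approach has a mixed record across labs.

But these cells sit in PKC412 right up to fixation. Inhibiting the kinase already retains Kit at the membrane, and nobody is blocking clathrin, so nothing is forcing a detour. The images and blot cover both location and amount. The price is lost signalling, which doesn't matter for choosing an antibody.

I'll follow the sheet as written. I'll fix in 4% paraformaldehyde for 20 minutes, stain unpermeabilised cells with a dilution series of each antibody, and include matched negative controls. Then I'll choose the one with the best membrane signal over background.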